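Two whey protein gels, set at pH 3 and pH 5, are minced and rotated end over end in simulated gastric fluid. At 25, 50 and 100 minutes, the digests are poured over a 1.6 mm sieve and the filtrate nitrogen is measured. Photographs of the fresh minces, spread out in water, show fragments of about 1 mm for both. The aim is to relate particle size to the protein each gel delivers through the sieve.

A passage value arises when a sieve sorts whatever arrives as one piece. Nonsticky pH 5 mince arrives as single fragments and passes. Sticky pH 3 mince can arrive as clumps that survive gentle rotation. Four 1 mm fragments joined side by side have an equivalent diameter of 2 mm, yet spreading them in water records four pieces that should pass.

It follows that the photograph must show undisturbed digesta. At each time, pour a separate tube gently into a wide dish and photograph it immediately, without dilution, staining or rinsing. Tilt the dish to see what moves together. With watershed splitting off, measure each clump as d = 2√(area/π), and report the share of total area in objects above 1.6 mm.

Only then dilute, disperse and photograph again. Divide the intact area-weighted median diameter by the dispersed one. A ratio above one, beyond replicate scatter, suggests clumping. This pairing is untested, so pilot it, using the pH 5 gel to gauge accidental overlap.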